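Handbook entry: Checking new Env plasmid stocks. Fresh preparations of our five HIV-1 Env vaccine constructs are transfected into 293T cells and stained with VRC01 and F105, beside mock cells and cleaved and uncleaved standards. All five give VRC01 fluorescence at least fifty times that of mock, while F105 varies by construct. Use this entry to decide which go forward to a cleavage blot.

1. Look at VRC01 brightness first. Glycan shielding can push both stains to background on a cleaved Env, making their ratio meaningless. These constructs stain strongly, so the usual ratio applies.
2. Subtract each antibody's mock signal and divide VRC01 by F105, because cleaved, closed trimers bind the former and largely exclude the latter. Count background-level F105 as a high ratio.
3. Advance constructs resembling the cleaved standard, since no universal cutoff exists. Low ratios here indicate uncleaved or open Env.
4. Run the planned blot, because staining reports cleavage only indirectly.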